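Jump dilution is meant to tell whether an inhibitor disables an enzyme permanently: dilute the mixture and see whether activity returns. Some inhibitors need hours to become irreversible, probably because binding comes well before the lasting bond. Diluted too soon, they are wrongly classed as reversible.

The drug Yoda1 dehydrates red cells within minutes in calcium-rich saline, but takes hours in culture medium, probably because calcium is scarcer there. Sampled on the saline schedule, it appears inactive. Both tests deliver their verdict before a slow process has had its chance.

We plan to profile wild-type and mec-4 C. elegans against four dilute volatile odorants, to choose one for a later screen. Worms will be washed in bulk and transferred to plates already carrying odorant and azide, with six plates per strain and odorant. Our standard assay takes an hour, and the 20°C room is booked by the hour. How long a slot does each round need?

The booking depends on an allowance that suits normal subjects, and such allowances make delayed responders look weak. Here the counterpart of the slow bond or gradual water loss is the breakup of mec-4 clumps, which last about 15 minutes after washing. Mutant scores would probably come out too low, and we might choose an odorant for a spurious defect.

The inhibitor and the drug just need later sampling. An odor gradient, however, changes while the mutants sit, so lengthening the run or dropping worms at the origin cannot equalize exposure. Book about three hours plus washing and counting time, and use these timings, which rest on practical experience.

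1. Plate both strains without odorant or azide, and remove excess liquid.
2. Wait 15 minutes and confirm dispersal. If mutants need longer, give every strain longer.
3. Spot 1 µL of odorant opposite 1 µL of solvent.
4. After 5 minutes, add 1 µL of 1 M azide to each.
5. After a fixed interval exceeding 2 hours, count only worms trapped at the spots, and report (odor − control)/(odor + control).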